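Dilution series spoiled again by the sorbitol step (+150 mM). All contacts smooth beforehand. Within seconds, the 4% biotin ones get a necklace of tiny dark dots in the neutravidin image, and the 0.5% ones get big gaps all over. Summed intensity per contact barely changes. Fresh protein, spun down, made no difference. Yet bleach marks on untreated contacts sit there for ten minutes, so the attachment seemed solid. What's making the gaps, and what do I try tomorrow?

The gaps are most likely water blisters. Sorbitol seeps into the contact and draws water out of the vesicle faster than it can drain, pushing the membranes apart. Dense bonds hinder entry and resist opening, giving tiny pockets near the rim, while sparse bonds allow large ones throughout.

Constant summed intensity suggests the neutravidin is being pushed aside. Your bleach marks only show that it doesn't diffuse at rest, and it can still move under force. Bad protein wouldn't explain the timing.

Tomorrow I'd try these in order.

1. Confirm it on a 0.5% sample. Record the step at several frames per second, then take a z-stack with a lipid dye in the vesicle. Membrane doming over each gap settles it, as do fringes in reflection interference contrast. If the other membrane is a supported bilayer, check that it stays uniform to exclude holes.
2. Add the same volume of isotonic buffer to another sample. If gaps appear, pipetting or an osmolarity mismatch is contributing, so add more gently and measure your solutions.
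3. Replace the jump with a ramp, which is the likeliest fix. Start with ten 15 mM steps, two minutes apart, or perfuse over twenty minutes, so water has time to escape. Make the sorbitol up in your working buffer, avoid squirting concentrated stock near the vesicles, and keep the chamber covered.
4. Tune the ramp on the 0.5% sample, halving the steps if gaps persist, then use that schedule for the whole series.

If ramping fails and you only need deflated, adhered vesicles, equilibrate them in the final sorbitol concentration before letting them attach. Expect larger contacts, because they will have spare membrane. I wouldn't rely on waiting for blisters to heal, since some can persist or become inward buds.

If the sudden step is essential, the blistering is part of your result, so record gap size and area fraction against biotin percentage.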